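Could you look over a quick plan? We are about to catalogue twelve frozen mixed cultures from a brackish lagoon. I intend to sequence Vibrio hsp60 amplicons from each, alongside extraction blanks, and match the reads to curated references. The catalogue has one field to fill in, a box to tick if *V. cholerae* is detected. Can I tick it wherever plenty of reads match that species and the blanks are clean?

Read shares from hsp60 amplicons distort cell shares in cultured Vibrio mixtures, where *V. cholerae* at a tenth of the cells yields a little over twice that share of reads. Anyone reporting cell proportions or ranking species therefore needs to check their workflow against mixtures of counted cells.

Your catalogue, though, records only detection, and an inflated share leaves the identity of those reads unchanged. You need no calibration or correction. Go ahead with your references and blanks, and tick the box for each culture with clear *V. cholerae* matches.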